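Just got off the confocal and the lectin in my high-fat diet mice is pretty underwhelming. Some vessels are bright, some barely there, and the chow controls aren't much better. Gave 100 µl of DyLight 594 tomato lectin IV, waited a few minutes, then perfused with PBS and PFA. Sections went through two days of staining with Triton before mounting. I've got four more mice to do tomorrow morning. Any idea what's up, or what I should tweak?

My best bet is that you're losing lectin during the two days in Triton, possibly on top of marginal labeling to begin with. Since the chow controls are poor too, diet is unlikely to be the main cause. Tonight, if you have a spare section, mount it without any detergent and image it beside a stained one at the same settings.

If the untreated section looks good, the loss is in processing. Post-fix tomorrow's brains overnight in fresh 4% PFA at 4 °C, then use 0.1% Triton and an overnight primary if your antibodies allow, keeping everything dark.

If it's also weak, suspect delivery, especially if brightness differs between mice. Partial tail vein misses are easy, particularly in obese animals. Warm the tail, and treat resistance or blanching as a miss. Retro-orbital injection under anesthesia is often more reliable if your protocol covers it. Check that your 100 µl is at 1 mg/ml, and consider 150 µl for heavy mice, using the same dose per weight rule in both groups. Spin the stock briefly to remove aggregates.

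The other candidate is the perfusion. A long PBS flush can wash lectin off before it's fixed, while a poor flush leaves patches badly fixed, often with blood still in the vessels. Tomorrow, allow a timed five minutes of circulation with a good heartbeat, flush only until the outflow clears (about 10 to 20 ml at 5 to 10 ml/min), and go straight to PFA. If you can, set aside a detergent-free section from every mouse as an injection check.

Even with good technique, injected tomato lectin may label mouse brain vessels incompletely, so check it against CD31 in your chow controls before treating unlabeled vessels as unperfused. If it stays patchy and you need the whole network, consider piloting a cold-perfused fluorescent dextran-acrylamide cast for a later cohort.

For the tissue you already have, restain sections with tomato lectin at about 5 to 10 µg/ml, bearing in mind that it also labels microglia, or use anti-CD31 or podocalyxin in another channel. That recovers vessel anatomy, but it won't tell you which vessels were perfused. If perfusion is your endpoint and tonight's check is poor, run one mouse and inspect it before committing the other three.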